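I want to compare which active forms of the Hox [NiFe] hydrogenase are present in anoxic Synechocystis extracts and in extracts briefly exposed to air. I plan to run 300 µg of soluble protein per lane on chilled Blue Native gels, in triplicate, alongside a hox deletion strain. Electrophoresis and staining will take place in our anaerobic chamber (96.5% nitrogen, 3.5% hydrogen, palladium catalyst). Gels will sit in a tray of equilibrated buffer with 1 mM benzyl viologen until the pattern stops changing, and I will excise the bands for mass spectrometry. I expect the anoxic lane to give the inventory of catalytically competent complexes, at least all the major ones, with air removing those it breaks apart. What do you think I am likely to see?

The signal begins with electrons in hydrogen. The first question is therefore whether the chamber supplies enough for every competent complex to stain. Pure hydrogen dissolves to about 0.8 mM, so 3.5% provides under 30 µM and about 43 mV less reducing power. Hydrogen also helps reactivate oxidized [NiFe] centres. Any form that binds it weakly or activates reluctantly could remain colourless despite being abundant, and triplicates would repeat the omission. The deletion strain identifies false bands but cannot reveal absent ones.

These principles make a selective loss possible without showing that it affects anything major. That part rests on experimental evidence about Hox, which is limited and qualitative: one of the strongest forms under pure hydrogen can fail to appear under a few percent, and further bands can fade after air exposure without evident disassembly.

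The likely result is a short, incomplete set of bands even in the anoxic lane. The gels should instead be sealed in anoxic buffer with 1 mM benzyl viologen and stained under 100% hydrogen, flushed with safe venting away from the catalyst. One duplicate left in chamber gas will identify the forms that need more hydrogen. Before attributing any missing band to breakage by air, compare subunit distributions in matching gel slices.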